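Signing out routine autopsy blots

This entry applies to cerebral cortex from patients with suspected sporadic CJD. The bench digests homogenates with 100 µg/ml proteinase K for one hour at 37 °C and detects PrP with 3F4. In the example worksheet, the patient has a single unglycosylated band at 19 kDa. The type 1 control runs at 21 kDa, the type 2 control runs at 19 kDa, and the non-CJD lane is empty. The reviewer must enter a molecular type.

1. Read the antibody and enzyme dose before interpreting the size. A misleading 19 kDa band can arise from type 1 or protease-sensitive abnormal PrP when 1E4 follows mild digestion, around 5–10 µg/ml. This worksheet specifies 3F4 and 100 µg/ml, so the conventional reading applies.

2. Verify the controls. Here the empty non-CJD lane indicates that normal PrP was digested, and the two positive controls show that the gel separates 21 kDa from 19 kDa. Repeat a run if these checks fail.

3. Compare the patient's unglycosylated band with the positive controls, since they are a closer guide to PrP migration than molecular weight markers. In the example it matches type 2, and there is no accompanying 21 kDa band to suggest a mixture.

4. Enter "PrP^Sc type 2", with the brain region, band size, antibody and digestion conditions, so that others can see the basis for the result.

5. Release the report as usual. The fragment has already survived stringent digestion, so no additional enzyme titration or second antibody is needed.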